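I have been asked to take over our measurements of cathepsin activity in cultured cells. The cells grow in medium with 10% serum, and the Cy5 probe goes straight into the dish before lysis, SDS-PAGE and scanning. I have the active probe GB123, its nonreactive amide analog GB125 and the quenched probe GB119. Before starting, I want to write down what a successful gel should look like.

I should expect a strong band near 66 kDa with both GB123 and GB125, and only a weak one with GB119. Non-quenched Cy5 probes of this family can label serum albumin without using the warhead, and the signal survives SDS-PAGE. If I demanded a blank amide lane, I would throw away good gels or wrongly blame swapped tubes. I will count only bands that GB125 fails to label and that inhibitor pretreatment suppresses. The evidence for this pattern is limited, so I will confirm it in my own control lanes.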